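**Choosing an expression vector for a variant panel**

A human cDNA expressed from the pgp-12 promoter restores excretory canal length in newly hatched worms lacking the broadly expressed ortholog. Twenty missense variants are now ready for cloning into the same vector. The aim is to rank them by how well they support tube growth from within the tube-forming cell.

Validate the promoter in embryos before cloning the panel. Image the exact fragment's reporter, at the intended copy number, in all tissues from the birth of the excretory cell to hatching. Because pgp-12 is also active elsewhere in embryos, the existing rescue leaves the site of action open, and your ranking could reflect function in other cells. Substituting glt-3 carries the same problem. False rescue has not been demonstrated, so let your imaging guide the decision.

If expression is broader, retest the wild-type cDNA behind the 785 bp immediately upstream of the T28H11.8 start codon. If that rescues, build the variants there.

If it fails, its onset in threefold embryos may be too late. Test the cell's requirement by expressing ZIF-1 from this promoter in animals whose endogenous ortholog carries ZF1. Confirm that adjacent cells keep the protein and that the driver alone is harmless. Check hatching and canals with the tag alone as well, since resident ZIF-1 clears tagged proteins from early somatic cells. Use zif-1(gk117) when the protein is essential at that stage.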